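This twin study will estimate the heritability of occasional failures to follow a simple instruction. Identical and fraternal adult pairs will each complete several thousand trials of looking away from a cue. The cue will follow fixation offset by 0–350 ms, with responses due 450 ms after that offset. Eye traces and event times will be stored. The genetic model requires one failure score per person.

Total errors would let inherited speed pass for inherited unreliability, because human accuracy in urgent look-away tasks drops under chance around 100 ms after the cue before recovering. As laboratories report differing results, we will check each twin's curve, plotting proportion correct against cue-to-movement time in sliding 40 ms bins.

If pilot curves have not flattened, we will try lengthening the deadline to sample beyond 300 ms before scoring anyone. The genetic model will receive errors / (correct + errors) from each person's own plateau.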